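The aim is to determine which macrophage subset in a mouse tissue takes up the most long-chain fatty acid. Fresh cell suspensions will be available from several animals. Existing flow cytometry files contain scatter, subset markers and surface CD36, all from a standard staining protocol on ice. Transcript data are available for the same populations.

Subsets are usually ranked by CD36 brightness or size, but both can give the reverse of the uptake order. In naive peritoneum, small, dim MHCII+CD206+ macrophages take up more than F4/80-high residents. MHCII-high cells gain surface CD36 within 20 minutes at 37 °C, possibly from an internal pool.

Our primary outcome will therefore be direct uptake, paired within animals. One million cells will spend 20 minutes at 37 °C in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red. After two cold washes in BSA-containing buffer, we will stain for viability and subset markers and acquire immediately.

We predict greater uptake where intracellular CPT1A, Cd36/Pparg transcripts and mitochondrial potential are higher, even if surface staining disagrees. For each subset, we will also divide warmed by cold CD36 intensity after background subtraction. A ratio above one will suggest that cold staining understates availability.

The reversal needs retesting outside naive peritoneum, and uptake alone will establish neither oxidation nor CD36 dependence.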